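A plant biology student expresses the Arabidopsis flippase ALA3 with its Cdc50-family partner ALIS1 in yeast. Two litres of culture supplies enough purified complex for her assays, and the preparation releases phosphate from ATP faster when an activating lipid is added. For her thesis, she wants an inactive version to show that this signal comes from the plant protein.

Question 1. Why might two litres of a mutant lacking the phosphorylated aspartate disappoint her?

Answer. Such a mutation can sharply cut expression of both subunits, as D560N does in yeast Drs2p–Cdc50p. She could recover little complex and correspondingly little of any attached contaminant, so lost activity would not identify the enzyme responsible.

Question 2. Which construct should she favour?

Answer. She should change the glutamate of the actuator domain's dephosphorylation motif to glutamine. The Drs2p version, E342Q, is inactive but keeps its partner and gives wild-type yields. Hers should show normal subunit amounts, similar background and no lipid stimulation.

Question 3. How can she tell whether this applies to ALA3?

Answer. She must test it, since the evidence is qualitative and comes from one complex. She should blot equal membrane protein from parallel cultures for both subunits, then compare pilot eluates from equal culture volumes with wild-type dilutions. Dividing mutant yield per litre by wild-type yield per litre gives r. She needs 2/r litres and should switch mutants if that is impractical.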